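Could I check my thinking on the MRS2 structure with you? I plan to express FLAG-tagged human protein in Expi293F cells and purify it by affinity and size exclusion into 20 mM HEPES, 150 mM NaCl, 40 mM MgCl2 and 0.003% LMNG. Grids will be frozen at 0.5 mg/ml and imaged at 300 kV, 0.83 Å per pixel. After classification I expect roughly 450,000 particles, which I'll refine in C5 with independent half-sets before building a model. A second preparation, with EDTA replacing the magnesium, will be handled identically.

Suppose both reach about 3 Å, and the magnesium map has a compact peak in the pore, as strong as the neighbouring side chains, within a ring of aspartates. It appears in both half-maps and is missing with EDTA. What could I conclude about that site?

My first thought is that the peak sits on the five-fold axis, where averaging leaves noise roughly √5, or 2.2, times higher than elsewhere. But side chains in a 3 Å map stand well above that, and noise should not recur at one spot in independent halves. Symmetry could reproducibly merge off-axis density, though an ion well off the axis would become a weak ring. A strong, compact peak that vanishes in an equally resolved EDTA map is hard to explain that way.

Next I compare amounts. The pentamer is roughly 2 µM against 40 mM magnesium, so nothing runs out, and trace calcium is outnumbered by thousands to one. Sodium is present in both preparations, and aspartates disfavour chloride. However, 40 mM far exceeds the roughly 0.5 to 1 mM free in mitochondria. A site with a 10 mM dissociation constant would be 80% filled here and under 10% filled there.

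I would conclude that this is a magnesium-binding site in the pore and model Mg²⁺ there, probably hydrated if the carboxylate oxygens lie about 4 Å away. A C1 refinement would help check its exact position. Its affinity, physiological occupancy and role in transport would need titration or mutagenesis.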